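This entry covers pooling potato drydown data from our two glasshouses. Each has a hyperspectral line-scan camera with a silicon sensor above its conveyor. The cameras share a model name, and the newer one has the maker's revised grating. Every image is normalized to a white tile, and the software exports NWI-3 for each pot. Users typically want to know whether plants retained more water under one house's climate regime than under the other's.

The usual practice is to merge the exports directly, which leaves climate confounded with camera. Different optics can offset NWI-3 = (R970 − R880)/(R970 + R880) even after tile normalization, and adding pots will not expose the bias. There is too little evidence to supply a standard correction, so determine it as follows.

1. Write down the mirrors, grating and processing settings for every dataset. This shows which comparisons cross configurations.
2. Put both cameras over one conveyor and image the same plants simultaneously. This step matters most, because it holds plant water constant while the camera varies. Match height, viewed area, tile and smoothing. Repeat the overlap before retiring or refitting either camera, while its configuration still exists.
3. Include plants from fully watered to the driest you study, because the disagreement may depend on the index value.
4. Take the older camera as the standard. Calculate d = NWI-3(older) − NWI-3(newer) per pot and plot it against the two cameras' mean to reveal any trend.
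5. With no trend, add mean d to the newer camera's values. Otherwise, fit older = a + b × newer by Deming regression and apply that line. Ordinary regression would treat one camera as error-free. Negligible bias needs no adjustment.
6. Test on plants excluded from the fit, ideally on another day. Corrected differences should center on zero if the conversion transfers.
7. Combine calibration and sampling uncertainty, and interpret only house differences that exceed the total, since the correction is itself an estimate.
8. Assess other indices separately, because behavior at 970 nm does not establish behavior elsewhere.

If joint imaging is impossible, state that house and camera effects are inseparable, and judge stress by leaf water potential, supported by stomatal conductance. Comparisons within one camera and session remain valid. Centering each house's values helps compare cultivar patterns, but erases any true house difference.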